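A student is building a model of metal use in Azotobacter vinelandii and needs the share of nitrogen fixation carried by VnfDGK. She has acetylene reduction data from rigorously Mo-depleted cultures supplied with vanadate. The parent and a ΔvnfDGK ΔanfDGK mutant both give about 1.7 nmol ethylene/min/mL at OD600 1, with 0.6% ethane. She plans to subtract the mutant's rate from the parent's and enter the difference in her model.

Question 1. Does a difference of zero mean that VnfDGK contributes nothing in the parent?

No. Subtraction assumes that NifDK behaves identically in both strains. The parent has little NifDK under these conditions, whereas the mutant accumulates plenty and can reach the parent's output. The mutant therefore cannot serve as a background value.

Question 2. Could she apportion the activity using ethane instead?

No. Both strains can give the same fraction although one lacks both alternative enzymes. The mutant retains vanadium cofactor biosynthesis genes, and its NifDK may take up FeV-co. Support for this is limited and indirect. Testing it requires a vanadium-free control and analysis of the purified protein.

Question 3. What should she do before assigning the share?

She should verify the deletions by PCR, immunoblot for NifDK, VnfK and VnfG, and assay a ΔnifDK strain. Multiplying cellular Mo, in pmol per mL at OD600 1, by 0.2 estimates the rate attributable to residual Mo. She also needs a direct measure such as 15N2 incorporation, since matching acetylene reduction does not establish matching nitrogen fixation.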